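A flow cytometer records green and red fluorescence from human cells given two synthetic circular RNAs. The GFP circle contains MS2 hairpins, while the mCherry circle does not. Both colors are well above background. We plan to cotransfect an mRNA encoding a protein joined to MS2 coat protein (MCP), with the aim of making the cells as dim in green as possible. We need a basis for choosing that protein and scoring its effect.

Background-subtracted green fluorescence is proportional to delivered RNA, times the fraction surviving, times translation per molecule, accumulated over the protein's lifetime. Dividing by red approximately cancels delivery. Dividing again by a neutral control gives:

Remaining output = median(green/red) with effector ÷ median(green/red) with Flag-MCP.

This quantity falls if either survival or translation falls. Neither requires the tethered protein itself to attack an RNA end, so a circle's lack of ends cannot justify excluding deadenylation or decapping factors. Indeed, CNOT7 represses even when catalytically inactive, although the mechanism is unsettled.

Begin, therefore, with CNOT7 and DCP1A, which can reduce output tenfold or more. The apparently natural choice, YTHDF2, may not even halve it, judging roughly from plasmid-derived circles.

Cotransfect capped, tailed effector mRNA and the two purified circles at 6:1:1. At 48 hours, gate on live, red-positive single cells and choose the lowest remaining output. Confirm steady red fluorescence and hairpin dependence. These expectations rest on limited luciferase evidence, and stable GFP may lag, so include a time course. Fluorescence alone cannot demonstrate RNA destruction.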